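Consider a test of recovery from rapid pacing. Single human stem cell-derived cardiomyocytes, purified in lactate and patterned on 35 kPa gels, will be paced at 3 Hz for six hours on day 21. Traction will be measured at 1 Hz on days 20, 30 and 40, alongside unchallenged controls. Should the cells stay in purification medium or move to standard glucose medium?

The outcome comes weeks after the baseline, and whatever produces the best starting performance need not preserve it. Over a long interval, two conditions can change places.

Glucose can do this here, giving bigger, stronger cells at day 20 that then weaken and die earlier, most markedly on stiff gels. Recovery would be sought in a deteriorating culture with few surviving controls, and reversible injury might appear permanent.

Choose continued lactate, which can support single cells through day 40 without a glucose recovery period. Feed every two days with glucose-free RPMI 1640 containing glutamine, B27 with insulin, and 4 mM sodium DL-lactate. Because findings differ among laboratories, first follow unchallenged cells in both media on 35 kPa to day 40, checking force, retention and whether they still follow pacing.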